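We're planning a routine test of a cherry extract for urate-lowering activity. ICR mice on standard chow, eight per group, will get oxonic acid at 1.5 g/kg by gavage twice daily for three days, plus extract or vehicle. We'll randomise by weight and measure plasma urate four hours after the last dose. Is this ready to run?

Your comparison relies on an inhibitor pushing a process far enough for its output to change. Processes with headroom can absorb a sizeable hit first. Immunologists meet this when chloroquine depletes a cell's antigen-display molecules but T cells still respond fully to added peptide, probably because those left are ample.

In your mice, the uricase that escapes inhibition is probably ample as well. The vehicle group may then have no surplus urate to lower, and you could reject a useful extract.

So hold off until you've checked the model. Large as your dose looks beside injected ones, it can leave ICR mice near saline levels at four hours. Other laboratories do obtain rises with oral inhibitor alone, which makes a local pilot essential.

Compare saline, oxonic acid, inosine at 1.5 g/kg per dose, and the two together, bleeding at roughly one, two, four and eight hours. Inosine supplies extra urate, but plan on only about 120 µM from the combination. Alternatively, try potassium oxonate at 250 mg/kg orally each day for seven days, which can work in Kunming mice, and look for the accompanying kidney injury. Start the extract once you have a regimen and time that separate clearly from saline.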